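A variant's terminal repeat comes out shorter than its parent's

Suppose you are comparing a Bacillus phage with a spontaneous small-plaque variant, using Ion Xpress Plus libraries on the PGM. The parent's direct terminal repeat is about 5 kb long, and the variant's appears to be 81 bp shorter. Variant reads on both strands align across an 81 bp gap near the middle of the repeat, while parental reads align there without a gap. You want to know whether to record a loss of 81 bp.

Accept the deletion as called.

A falsely short repeat is a concern when its length is calculated from the positions where reads begin or stop. In Ion Torrent libraries of Bacillus phages with long direct terminal repeats, those peaks can lie about 75 bp inside a true end, and exact termini then require run-off Sanger sequencing of virion DNA.

Here the missing bases lie in the middle of the repeat, more than 2 kb from either boundary, and individual reads contain the sequence on both sides of the gap. The size comes from the bases within those reads. Losing terminal DNA from a library, or breaking DNA at a favoured site, would change where reads stop, but neither would join two internal flanks into one continuous sequence. The resemblance between 81 bp and the terminal offset is a coincidence.

Take the breakpoints from the gapped alignment, as for any internal deletion, and record the variant as having lost 81 bp within its terminal repeat relative to the parent.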